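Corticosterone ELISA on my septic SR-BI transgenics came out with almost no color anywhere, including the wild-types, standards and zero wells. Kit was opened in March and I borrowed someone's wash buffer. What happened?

The detection step failed, since zero wells should be darkest in a competitive ELISA. My first suspect is the borrowed buffer, because azide inhibits HRP. Next come dead or omitted conjugate, omitted antibody, and spoiled substrate.

Assuming an HRP kit, mix a little conjugate with TMB, which should turn blue within minutes. If it does, repeat with some borrowed buffer added and check its recipe for azide. If both turn blue, suspect a missed reagent or deteriorated antibody or plate. If neither does, try fresh TMB to distinguish bad substrate from dead conjugate.

Run one strip of standards and zeros with the correct buffer before thawing more plasma, and replace the kit if that stays blank. This plate says nothing about your mice.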